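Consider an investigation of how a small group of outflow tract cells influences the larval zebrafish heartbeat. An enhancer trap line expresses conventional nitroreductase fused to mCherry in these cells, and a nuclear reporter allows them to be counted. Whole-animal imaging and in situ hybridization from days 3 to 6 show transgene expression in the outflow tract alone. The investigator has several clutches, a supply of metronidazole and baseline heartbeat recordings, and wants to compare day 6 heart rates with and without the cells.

Add metronidazole to the larvae's water, at the lowest exposure that reliably removes the labeled cells. An ordinary bath suits this line because only the intended cells make the activating enzyme.

The choice would differ with a driver such as gfap, which is also active in the central nervous system. Bathing then attacks both populations and obscures the origin of a cardiac phenotype. In that circumstance, caudal vein injection can favor cardiac ablation, possibly because the heart receives the drug before it disperses. Here the expression survey shows no second population to protect, so injection would add labor and injury without improving selectivity.

1. Sort larvae for comparable mCherry expression and assign them randomly to drug or vehicle. Include siblings lacking nitroreductase under both conditions to reveal effects of the drug itself.
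2. Prepare fresh metronidazole in embryo medium. A common starting range is 5 to 10 mM, and 10 mM corresponds to 1.71 mg per mL. If DMSO is used, match its concentration in the controls.
3. Pilot a 24-hour exposure beginning on day 4, with dishes shielded from light. Adjust concentration or duration until the target cells disappear while siblings lacking the enzyme remain healthy.
4. Treat the experimental groups under those conditions, rinse them several times, and keep them in clean medium until day 6.
5. Image all hearts with identical settings. Subtract background and express mCherry loss as 1 − treated mean / vehicle mean. Count nuclei to confirm that dimming represents missing cells.
6. Record heart rates at a constant temperature, with the same handling and anesthesia throughout. Plan the number per group as 16 × (standard deviation / smallest important difference)², using the baseline recordings to estimate variability.
7. Report the rate difference with its confidence interval. A change found only in drug-treated carriers supports a role for the outflow tract cells.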